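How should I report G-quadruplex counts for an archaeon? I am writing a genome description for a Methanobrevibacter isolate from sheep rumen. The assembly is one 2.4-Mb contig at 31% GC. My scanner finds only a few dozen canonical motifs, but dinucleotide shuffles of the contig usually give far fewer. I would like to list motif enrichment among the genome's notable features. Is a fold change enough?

At 31% GC, your motifs may well be concentrated in a few unusually G-rich stretches. Such stretches can span a kilobase or more and yield disproportionately many chance matches. Mixing bases across 2.4 Mb erases them, which can create even a very large fold change. The evidence for this comes from bacteria, so check it directly in your archaeon.

Cut the contig into consecutive 1-kb pieces, dinucleotide-shuffle each, and reassemble them in order before scanning both strands. Do this 1,000 times. Your p-value is one plus the number of replicates matching or beating the real count, divided by 1,001. Give the raw counts and log2((observed + 0.5)/(replicate mean + 0.5)), since plain ratios swing wildly when expectations are tiny. Try 200-bp pieces too, remembering that they can absorb real signal.

Then mask the motifs and count runs of three or more guanines in 200-bp bins out to 1 kb. Densities above the genome average indicate patches.

List enrichment as a feature only if it passes the 1-kb test. Otherwise, write that the count is consistent with local composition.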